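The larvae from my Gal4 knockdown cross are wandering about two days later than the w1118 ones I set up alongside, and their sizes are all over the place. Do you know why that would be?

My first suspect is uneven rearing, because crowding and a long egg lay produce both late wandering and mixed sizes. Vials set up together can still differ greatly in density. Collect eggs for four hours, then put 30 newly hatched larvae in each vial, using the same food batch and incubator shelf.

Next is a real knockdown effect. Two days is a substantial delay, and could come from slowed growth, damaged discs or reduced ecdysone, including through Gal4 expression outside your intended tissue. Check the driver with UAS-GFP and confirm with a second, non-overlapping RNAi.

The third possibility is the stocks themselves. A balancer in either parent gives mixed genotypes, so sort larvae using Tubby or a fluorescent balancer. Gal4 or the genetic background can also slow development, which w1118 alone won't reveal.

One repeat should separate these. Rear the knockdown, driver crossed to w1118, and RNAi crossed to w1118 at matched density, with at least three vials each, and count new puparia twice daily. If the delay disappears, it was rearing. If a control is also late, suspect that stock and backcross it. If only the knockdown is late, it's probably real, and you should compare sizes at the white prepupal stage. Should those larvae be too sickly to use, try a lower temperature or restrict knockdown with Gal80ts.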